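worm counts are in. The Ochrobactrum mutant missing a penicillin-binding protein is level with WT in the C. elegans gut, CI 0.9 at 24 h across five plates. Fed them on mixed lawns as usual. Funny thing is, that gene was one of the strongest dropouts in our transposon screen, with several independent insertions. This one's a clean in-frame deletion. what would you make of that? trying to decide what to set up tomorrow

My first suspicion is that the two assays measure different things. Worms on a mixed lawn keep swallowing both strains, so a 24 h count can mostly reflect recent feeding and hide a persistence defect. If the screen involved a chase or a later harvest, that becomes especially likely. Several independent insertions make a chance dropout unlikely.

In order, I'd consider:

1. Continuous feeding masks the defect. Feed for 24 h, wash, move the worms to plates without Ochrobactrum, and see whether the CI falls.

2. The dropout happened outside the worm. The insertions may have been lost on the lawn, during detergent or bleach treatment, or in outgrowth. Check the screen's lawn sample if you have one, and put a bacterial mixture through the steps that gut bacteria encountered.

3. Growth phase differed. Some envelope mutants are misshapen only while growing and colonize almost normally from stationary phase, which a mature lawn resembles. That may not hold in worms, but check whether the screen used younger cells.

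4. The insertions were polar. Your in-frame deletion would spare a downstream gene that they disrupted. Look at operon structure, insertion orientation and neighboring gene scores. Clustered insertions could also mean a harmful truncated protein.

5. The mutant only loses when rare. It was a tiny fraction of the library, so compare 1:100 with 1:1.

Tomorrow I'd set up the chase with both ratios, three to five plates each, matching the screen's worm strain, stage and temperature. Harvest about 20 worms per plate at transfer and after 24 and 48 h on OP50, using more for the 1:100 arm so that random loss doesn't dominate. Move them to fresh plates daily, since shed bacteria seed a new lawn. Keep one set on mixed lawns throughout for comparison.

Plate the lawn at transfer too, and calculate the CI against that ratio, which separates lawn growth from gut fitness.

Also image both strains from lawns and exponential cultures. If only the growing mutant looks abnormal, or the screen used growing cells, compare short feeds of exponential and stationary mixtures, each against its own plated input.

If the CI stays near one, compete a recovered or rebuilt insertion mutant alongside the deletion. If only the insertion loses, try complementing it with the downstream gene. If neither loses, the effect probably depends on the pool or the screen's processing.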